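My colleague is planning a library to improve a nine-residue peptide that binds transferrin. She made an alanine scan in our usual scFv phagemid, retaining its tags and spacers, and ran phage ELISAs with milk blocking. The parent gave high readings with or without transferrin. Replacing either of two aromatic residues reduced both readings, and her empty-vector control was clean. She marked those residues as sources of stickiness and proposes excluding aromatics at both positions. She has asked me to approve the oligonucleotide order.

Hold the order until the parent has been tested on a minimal spacer. The aromatic residues may be essential for recognizing transferrin while causing background only in combination with the vector's long linker. Her scan cannot distinguish that possibility from intrinsic stickiness, because every variant carries the same linker. Nor can the empty vector, which has no peptide. The proposed library could therefore exclude the very contacts she needs.

She should remove the tags and amber codon by inverse PCR, joining the unchanged peptide to p3 through three alanines. Next, she should compare dilution series of the old and new phage, equalized by virion count, on transferrin and milk alone. Each backbone needs its own peptide-free control.

If only the milk signal collapses, she should repeat the scan in the short vector and build the library there, fixing essential residues and randomizing tolerant ones. If it persists, plastic or milk binding needs investigating. This effect has not been established across many peptides, so her own comparison should settle the design.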